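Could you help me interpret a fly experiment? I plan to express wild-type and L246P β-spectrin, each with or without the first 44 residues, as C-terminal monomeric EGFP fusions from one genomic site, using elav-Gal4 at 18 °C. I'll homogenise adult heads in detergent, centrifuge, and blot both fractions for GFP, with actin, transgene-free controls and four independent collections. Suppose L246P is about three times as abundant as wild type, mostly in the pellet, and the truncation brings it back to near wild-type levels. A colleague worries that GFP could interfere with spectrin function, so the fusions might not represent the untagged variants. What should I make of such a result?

GFP tagging works best when the tagged end tolerates extra bulk and the tag does not self-associate. Here monomeric EGFP sits at the opposite end of a very long protein from both the mutation and the deletion. It could modestly affect nearby membrane binding or tetramer formation, but all four constructs share it. To create this pattern, it would have to cause threefold accumulation only when both L246P and the first 44 residues are present. That is much less likely than a direct effect of these changes on the actin-binding domain.

Detergent extraction for blotting usually assumes a soluble protein, which spectrin need not be. Analysing only the supernatant would mislead, but blotting both fractions covers this, provided totals are summed from equivalent proportions. The pellet can contain both cytoskeleton-bound and aggregated protein, so it does not identify the mechanism.

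The result should therefore be taken at face value: L246P makes β-spectrin accumulate in neurons, largely in detergent-insoluble form, and the excess requires the first 44 residues. The shared insertion site and driver make unequal transcription unlikely. Tighter actin binding with slower turnover is a plausible explanation, although normal abundance does not establish that the truncated protein functions normally.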